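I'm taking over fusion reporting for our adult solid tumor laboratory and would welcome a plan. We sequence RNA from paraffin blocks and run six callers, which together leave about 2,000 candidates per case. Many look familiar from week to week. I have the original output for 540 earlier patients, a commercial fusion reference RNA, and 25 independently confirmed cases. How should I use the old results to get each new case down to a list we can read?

The key is to establish agreement between callers before measuring recurrence. If you simply count every appearance in the old files, one prolific caller can make a true driver look ubiquitous, and you will discard it even from a convincingly positive case.

1. Convert all results, historical and new, to the same gene symbols. Match partners regardless of order, but store each caller's identity, orientation, breakpoints and read counts.

2. Require k callers to support a pair within a sample. Three is a sensible first try with six callers, to be tuned on your positives. Do not require all six, as each misses some real fusions.

3. For each pair, calculate consensus frequency: patients with at least k supporting callers in one sample, divided by 540. Calculate six individual caller frequencies alongside it.

4. Exclude pairs with consensus frequency above 10%, having checked that your most prevalent driver is well under that. If only one caller reports a pair often, discount its vote and review what the others found. Inspect the contributors to high frequencies, because noisy callers can err together.

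5. Exclude probable read-throughs between same-strand genes less than 200 kb apart. Require at least four supporting reads from one or more callers.

6. Let known pathogenic pairs through all these filters whenever two callers concur. Put their single-caller detections on a separate review sheet, even at one read.

7. Run dilutions of the reference RNA and your 25 confirmed cases, withholding each patient from the table during their test. Then turn off step 6, rerun, and note which step loses each true fusion. That shows how an unlisted driver would fare.

Support for voting and rescue is limited, and the two frequency measures are reasoned remedies, so step 7 is essential. Review internal tandem duplications and intergenic breaks separately, since too few callers may detect them for a vote to mean anything.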